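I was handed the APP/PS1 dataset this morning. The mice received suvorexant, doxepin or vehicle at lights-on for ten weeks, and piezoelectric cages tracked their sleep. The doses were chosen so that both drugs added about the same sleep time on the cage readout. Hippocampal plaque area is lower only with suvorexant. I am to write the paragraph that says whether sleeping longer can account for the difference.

A quick draft would wrongly declare duration ruled out. These cages read stillness and regular breathing as sleep, so a mouse lying awake under doxepin can be scored asleep. Subtracting vehicle leaves that drug-specific error intact. The suvorexant mice may simply have slept more.

I need EEG/EMG in a subset under all three treatments, at our doses and dosing time. I will accept a match only if the confidence intervals for the between-drug differences in total and NREM sleep exclude gaps that are substantial relative to the gain. Until then, my paragraph keeps duration open.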